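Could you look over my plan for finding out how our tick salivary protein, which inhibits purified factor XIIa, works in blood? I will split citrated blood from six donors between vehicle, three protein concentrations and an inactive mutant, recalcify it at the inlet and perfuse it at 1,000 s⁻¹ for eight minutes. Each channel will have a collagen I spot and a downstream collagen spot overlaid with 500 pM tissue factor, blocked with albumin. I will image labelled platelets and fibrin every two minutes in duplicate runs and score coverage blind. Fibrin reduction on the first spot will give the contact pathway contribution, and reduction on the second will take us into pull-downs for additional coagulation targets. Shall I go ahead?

The weak point is the inference from the second spot, because it receives blood that has already crossed the first. Thrombin, factor XIa and activated platelets generated upstream can travel along the wall and add to fibrin formation downstream. If your protein quiets the first spot, the second could lose fibrin through factor XIIa inhibition alone. The effect could also run the other way, since smaller upstream thrombi remove fewer platelets from the layer nearest the wall and leave more for the second spot.

Even in isolation, that spot is not necessarily independent of the contact pathway, though results differ between labs on whether blocking factor XIIa reduces fibrin on such surfaces. It still contains collagen, and 500 pM describes the coating solution, not how much active tissue factor stays on the surface. If little stays, or platelets cover it during the eight minutes, factor XIIa may contribute appreciably to later fibrin growth. If a great deal stays, it could overwhelm modest inhibition of a real second target. I cannot tell which applies to your coating, but a misleading reduction is plausible enough that I would not start pull-downs on it.

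The rest looks sound. Recalcifying at the inlet limits clotting in the reservoir, splitting each donor's blood controls for donor variation, and the inactive mutant addresses nonspecific protein effects. The mutant cannot settle the target question, though, because the mutation might abolish activity against several proteases. Your three concentrations and repeated imaging should help distinguish delayed fibrin from a lower plateau.

Go ahead, but put the two surfaces in separate channels, and on the tissue factor surface add a selective factor XIIa-blocking antibody, with and without your protein, at a dose beyond which more antibody has no further effect. Move to pull-downs only if your protein reduces fibrin beyond that blockade. If it adds nothing, factor XIIa inhibition is sufficient to explain what you see under these conditions.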